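Dear Tomas,

What if a baseline has already travelled part of the way? Rough plastic removes bacteria from liquid, probably because they stick. With a light-activated antibacterial coating, it removes few until lit. Using the uncoated loss as background therefore takes away credit that the coating deserves.

Similarly, malaria parasites engineered to need a drug to make a transport protein can have weak transport even with the drug, possibly from incomplete expression. Withdrawal then changes little, and the protein seems dispensable. Each control mimics its treatment.

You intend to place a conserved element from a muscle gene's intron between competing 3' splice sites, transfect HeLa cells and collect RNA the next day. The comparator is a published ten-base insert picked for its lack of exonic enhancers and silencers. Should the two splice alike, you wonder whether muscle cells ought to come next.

That comparator could be your sticky plastic or impaired parasite. It may harbour an intronic element that suppresses the intron-proximal site. If your element does likewise, they will match, and you will wrongly decide that HeLa cells lack a necessary factor.

Stay with HeLa for one more round, calling the element unresolved meanwhile. With no dark condition available, and no insert-free parent of equal length, you need a panel. Search the comparator and its junctions for conserved intronic motifs, including all family members. Then run six to nine unrelated, screened ten-base controls in triplicate, as even motif-free inserts sometimes act. If both original inserts suppress, both should give more distal use than the panel.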